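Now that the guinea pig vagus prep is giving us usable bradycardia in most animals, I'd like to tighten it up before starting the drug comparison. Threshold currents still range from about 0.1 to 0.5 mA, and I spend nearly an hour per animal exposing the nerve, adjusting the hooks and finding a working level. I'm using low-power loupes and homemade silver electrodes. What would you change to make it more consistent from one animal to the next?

I'd replace the hooks with a fixed bipolar cuff, because variable contact and fluid shunting probably explain most of that spread. Set two silver or platinum wires 1.5 to 2 mm apart in slit silicone tubing that just fits the nerve. Alternatively, mount your hooks on a micromanipulator, blot dry and cover with warm mineral oil or Kwik-Sil.

A dissecting microscope at 10 to 20 times should speed the exposure. Free about 1 cm at the same level each time, without stretching, and standardize temperature and anesthetic depth.

Fix the pulses at, say, 0.2 ms and 20 Hz for 10 seconds, a minute apart. Double the current from 0.05 mA, then bisect to a 10% heart rate drop. Some spread will remain, so compare drugs at each animal's half-maximal current, rechecking it before dosing.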